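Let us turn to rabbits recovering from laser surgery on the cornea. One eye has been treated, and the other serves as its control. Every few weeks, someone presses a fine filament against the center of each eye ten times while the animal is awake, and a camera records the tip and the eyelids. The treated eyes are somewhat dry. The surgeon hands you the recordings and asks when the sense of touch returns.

Notice that each touch contains two events: the filament presses, and then it lets go. If you tick a box whenever the rabbit blinks, you treat those events as one. In tear-deficient rats, blinking during pressure can fall while blinking on release rises, so much that an eye responding less appears oversensitive. The evidence is narrow, and we cannot assume rabbits do the same. But if they do, you could announce recovery far too early.

Here is how you find out. With the treatment concealed, locate the frame where the tip lands and the frame where it leaves. If the lids start closing between them, call that a pressure blink, including when they push the filament off. If a fresh closure starts just afterward, call that a release blink. Try half a second for that window, and adjust this untested value on pilot recordings so that spontaneous blinks rarely fall inside. Why not just time everything from contact? Because what you caught would depend on how long the operator held still.

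Now sort the valid touches into four piles: pressure only, release only, both and neither. Add the pressure-only and both piles, divide by all valid touches, and multiply by 100. That is your sensitivity score. Express the release-only pile as a percentage too, and add the two for a combined score. Imagine one pressure response and six release-only responses in ten touches. Sensitivity is 10%, although the box ticker would tell you 70%.

Report all three at each visit, and judge recovery by pressure. Check that control eyes respond to roughly half the touches, and compare against untouched intervals of equal length. Where possible, examine epithelial nerve density as well. If release blinks prove rare, the distinction changes little. If they are common, describe them without calling them pain or artifact, because we do not know their cause.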